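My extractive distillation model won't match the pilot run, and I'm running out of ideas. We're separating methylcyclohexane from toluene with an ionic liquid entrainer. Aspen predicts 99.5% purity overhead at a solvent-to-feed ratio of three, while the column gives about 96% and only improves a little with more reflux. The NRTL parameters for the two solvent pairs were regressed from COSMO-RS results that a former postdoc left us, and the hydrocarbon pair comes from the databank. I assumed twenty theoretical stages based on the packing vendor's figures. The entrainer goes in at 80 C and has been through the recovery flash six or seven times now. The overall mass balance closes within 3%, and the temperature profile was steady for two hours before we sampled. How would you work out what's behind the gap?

My first suspect is toluene left in the recycled entrainer. A single flash rarely strips it completely, and it enters at the top, where it sets a purity ceiling that reflux barely shifts. Measure toluene and water in the lean solvent by headspace GC and Karl Fischer, then put that composition into Aspen. If it reproduces 96%, use a deeper vacuum or add nitrogen stripping, staying within the liquid's thermal limit. A short run on fresh entrainer would confirm it.

Next is stage count. Vendor figures usually come from thin hydrocarbon mixtures, and a viscous ionic liquid can easily halve the efficiency. Rerun with 8, 10 and 15 stages and compare against your reflux response and temperature profile. If one count fits everything, try warmer entrainer, better distribution or more packing.

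Third, the inherited parameters may overstate selectivity or miss a second liquid phase. If your entrainer is a diethyl phosphate, check whether the postdoc used TZVPD-FINE, which can inflate cycloalkane activity coefficients severalfold, though evidence for this is mixed. Whatever the level, compare the parameters with measured activity coefficients and liquid-liquid data, and rerun with vapor-liquid-liquid equilibrium enabled. Extra reflux dilutes the entrainer and encourages that split. If they disagree, refit, using a few headspace measurements at column loadings if nothing is published.

Before any of those reruns, close the methylcyclohexane balance separately and give Aspen your measured distillate rate. Drawing just 3 to 4% more distillate than the methylcyclohexane you feed forces toluene overhead, and your overall closure could hide that.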